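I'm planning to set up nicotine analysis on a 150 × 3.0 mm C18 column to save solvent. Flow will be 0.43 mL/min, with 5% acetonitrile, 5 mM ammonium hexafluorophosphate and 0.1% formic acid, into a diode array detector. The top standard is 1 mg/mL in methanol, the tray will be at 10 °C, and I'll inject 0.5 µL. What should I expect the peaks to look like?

Best answer: Look at how little retaining agent you have, and at what the sample is dissolved in. When a weakly dosed additive provides most of the retention, a speck of mismatched solvent can matter more than its size suggests. It may disrupt conditions where the band first settles, although the explanation is still open.

For you, that means methanol meeting 5 mM hexafluorophosphate. On a 150 × 4.6 mm column, 1 µL of your standard, under 0.1% of the void volume, can give deformed peaks that look different each time, whereas 0.5 µL behaves. But your column has only about 43% of that volume, so your 0.5 µL corresponds to roughly 1.2 µL there. I would therefore suspect unstable shapes, which you could easily blame on a badly packed column. That is an extrapolation from thin evidence, so test it.

Overlay six injections of the top standard, then six of the same load dissolved in mobile phase. If the solvent is responsible, only the methanol set should wander in width, tailing or shoulders. For the working method, start at 20 mM salt in the aqueous component and use mobile phase as the diluent where possible. If you can change neither, scale the wider column's 0.5 µL down to about 0.2 µL, provided your autosampler delivers that precisely, and repeat the overlay.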